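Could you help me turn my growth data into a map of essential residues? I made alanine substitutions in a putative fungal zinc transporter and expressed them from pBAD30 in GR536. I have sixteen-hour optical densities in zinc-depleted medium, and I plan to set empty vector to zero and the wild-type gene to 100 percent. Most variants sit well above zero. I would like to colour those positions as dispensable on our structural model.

That scale could credit completely dead proteins with substantial activity. Your zero comes from a plasmid that promotes lysis through the ϕ80 prophage in GR536. An insert can lessen this whether or not its product works, so essential residues could appear dispensable.

1. Establish a trustworthy zero first. Run the bare host, empty vector, an unrelated insert and, if available, a known inactive version of your transporter beside the wild type. Use both depleted and zinc-supplemented medium.
2. Collect OD600 at six-minute intervals. On linear plots, examine densities under roughly 0.25 for pauses or drops, which regrowth can erase by sixteen hours.
3. Spin down samples from that window and titre the supernatants on a susceptible strain, with viable counts alongside. Plaques that fail to appear on its Δ*fhuA* counterpart support ϕ80.
4. Adopt an insert-bearing control once it grows like the bare host with no early crash.

Rescale the variants only if the wild type exceeds this control specifically in depleted medium. Remeasure the growth, because phage titres cannot be used to correct your old densities.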